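Counting stained hair bundles is meant to measure how many sensory cells survive in cultured inner-ear tissue. After cisplatin treatment, some bundles remain without their cell bodies, so the count runs modestly high unless the bodies are also stained.

Chemical probes are meant to identify which protein in a complex has a reactive site. Those attached through a disulfide can transfer to an adjacent protein and implicate it instead. One marker outlives its owner and the other changes owners, and both report something that isn't there.

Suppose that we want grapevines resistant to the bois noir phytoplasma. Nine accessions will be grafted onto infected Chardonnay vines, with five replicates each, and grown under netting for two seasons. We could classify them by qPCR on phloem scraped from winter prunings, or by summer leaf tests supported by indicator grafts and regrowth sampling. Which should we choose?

The first method infers a resident population from a stable molecule found next to its known source, where carriage and persistence can both inflate the signal. Cane DNA might have come from the Chardonnay, like the transferred probe, and might belong to dead cells, like the orphaned bundle. A resistant accession would then be rejected.

This is only a suspicion in grapevine. However, citrus scions on Liberibacter-infected stocks can show positive stems, probably for these reasons, while having negative leaves and non-transmitting budwood. Stem Ct alone is thus a doubtful basis for rejection, and the second method is safer. Test leaf veins in both summers, graft apical wood onto healthy susceptible vines, and lastly prune hard and test the new leaves. Trust negatives only where susceptible controls become positive, and reserve rejection for reproducible leaf infection or comparable transmission.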